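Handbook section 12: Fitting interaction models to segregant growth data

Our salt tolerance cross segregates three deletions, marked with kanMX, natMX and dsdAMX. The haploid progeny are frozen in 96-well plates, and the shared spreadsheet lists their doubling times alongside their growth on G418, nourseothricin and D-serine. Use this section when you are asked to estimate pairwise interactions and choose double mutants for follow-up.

Settle the genotypes before fitting anything.

1. Type the dsdAMX locus by colony PCR in every segregant, from the phenotyped stock. D-serine calls can be wrong far more often than antibiotic calls, even with correct parental controls and 1:1 segregation. Randomly miscalling a tenth of strains shrinks that locus's interactions by about a fifth, which could reorder your shortlist.
2. Combine a flanking primer with cassette and native-gene primers, so each allele gives its own band size. Include both parents and a no-template control to expose failure or contamination.
3. Repeat blank reactions. Restreak strains giving both bands and check their ploidy, since neither result establishes a haploid genotype.
4. Spot-check the antibiotic loci in about 30 strains across genotype classes. A confirmed error means typing everyone at that locus.
5. Retest disagreements from single colonies and tabulate them by direction, plate and background, because errors tied to fitness can create interactions. Evidence on error rates is thin, so measure yours.
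6. Keep plate, PCR and final calls separately for traceability. Fit the final calls, leaving unresolved ones missing.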